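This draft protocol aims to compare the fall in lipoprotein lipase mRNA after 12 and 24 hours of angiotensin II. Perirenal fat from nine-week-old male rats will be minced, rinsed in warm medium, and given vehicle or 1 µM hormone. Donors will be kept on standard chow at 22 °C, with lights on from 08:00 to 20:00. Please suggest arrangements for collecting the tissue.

The draft times everything after isolation and nothing before it. Cells can remain marked by earlier conditions, however carefully they are treated later. Purified rat insulin-producing cells illustrate this: left nearly a week without serum, they can stop dividing in response to glucocorticoids while staying alive, and the cause is unknown.

Here the relevant interval passes inside the rat. Collecting at the wrong point could flatten both endpoints and make the hormone seem inactive.

Feeding the donors is necessary but insufficient. This fat responds when removed six or twelve hours after lights-on, but not at lights-on or mid-dark, probably because its phospholipase C β4 content varies. Please add these instructions.

1. Begin euthanasia at 14:00, six hours after lights-on. A 10:00 start is untested and too near the unresponsive time to rely on.
2. Provide food until euthanasia, including in holding cages.
3. Schedule further rats just after the first, and log each time.
4. Supply both endpoints and their vehicle controls from every rat, with equal preincubation.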